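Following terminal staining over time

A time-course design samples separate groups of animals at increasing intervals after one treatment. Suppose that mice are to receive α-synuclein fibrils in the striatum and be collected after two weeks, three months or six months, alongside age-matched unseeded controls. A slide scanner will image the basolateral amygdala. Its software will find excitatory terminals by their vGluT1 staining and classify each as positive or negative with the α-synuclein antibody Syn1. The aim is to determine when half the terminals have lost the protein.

That halfway date could depend on the antibody. At one month after striatal seeding, Syn1 labels about a quarter of vGluT1 terminals in mouse basolateral amygdala, but Syn9027, which binds a separate site, labels about three quarters, despite similar falls in mean intensity. Whether other intervals behave alike is unsettled. If they do, each antibody will give a different date.

Begin with a few seeded and control mice per interval. Stain adjacent sections in one run for vGluT1 and either antibody, including negative controls, ideally knockout tissue. Select terminals by vGluT1 alone, record their density, and export background-subtracted intensities. Score positives with each antibody's cutoff fixed across groups. Average within animals and calculate percent intensity loss as 100 × (1 − seeded mean / control mean).

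Next, divide each terminal's intensity by that antibody's control mean, and apply several identical cutoffs above background to both. If the antibodies agree throughout, continue with one. If matching the cutoffs closes a gap, plot intensity over time. If the gap persists, plot intensity and positive fraction for both antibodies, and drop the single halfway date.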